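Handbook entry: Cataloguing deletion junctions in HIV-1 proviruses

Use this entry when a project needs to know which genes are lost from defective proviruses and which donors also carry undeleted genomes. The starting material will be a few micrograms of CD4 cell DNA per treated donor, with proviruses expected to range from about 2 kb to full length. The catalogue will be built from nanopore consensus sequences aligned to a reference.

The catalogue needs both deleted and complete genomes. Both survive this procedure, so gel fractionation would only waste scarce DNA.

1. Pre-amplify 500 ng for six cycles with LongAmp Taq and outer primers, then clean up. Four cycles or fewer are unreliable for rare targets.
2. Add unique molecular identifiers (UMIs) and universal tails to both ends in two nested cycles, so that reads can be grouped later. Clean with 0.9× beads in a buffer favoring fragments above 1.5–2 kb.
3. Run four ten-cycle rounds with universal primers, extending for ten minutes at 65°C. Between rounds, clean with 1.0× beads and move 10 µl of the 30 µl eluate into fresh mix. This supplies enough DNA for sequencing and keeps bands from 700 bp to 10 kb.
4. Sequence, discard chimeric UMI pairs, and require 15 reads per group for about 99.9% accuracy.
5. Merge similarly sized sequences above 99.5% identity, because pre-amplification gives one template several tags.
6. List each distinct junction once per donor, since read depth does not measure abundance, and list undeleted genomes alongside.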